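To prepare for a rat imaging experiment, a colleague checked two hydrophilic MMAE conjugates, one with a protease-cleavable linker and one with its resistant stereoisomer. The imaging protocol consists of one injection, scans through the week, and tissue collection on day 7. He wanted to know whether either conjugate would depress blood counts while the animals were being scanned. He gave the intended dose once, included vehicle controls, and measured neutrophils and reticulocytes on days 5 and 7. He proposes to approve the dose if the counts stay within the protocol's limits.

Marrow injury from MMAE conjugates appears to develop on two timescales. An early component follows hydrophobicity and nonspecific uptake, while a component linked to neutrophil protease cleavage seems to accumulate with continued treatment. The distinction is provisional, but it means that a matched pair can look alike after one injection and separate later. Anyone asking whether cleavage contributes to toxicity should therefore dose weekly four times and compare the groups between days 22 and 29.

The imaging animals, however, receive one injection and leave the experiment on day 7. They will have no repeated exposure from which injury could accumulate, and his check covers the dose and period they will actually experience. Three further injections would burden the rats without informing this decision.

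His approach is sound. He should compare each conjugate with vehicle at both time points, inspect individual animals for low values, and proceed if the limits are met. His report should state that the finding covers the first week after a single administration at that dose.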